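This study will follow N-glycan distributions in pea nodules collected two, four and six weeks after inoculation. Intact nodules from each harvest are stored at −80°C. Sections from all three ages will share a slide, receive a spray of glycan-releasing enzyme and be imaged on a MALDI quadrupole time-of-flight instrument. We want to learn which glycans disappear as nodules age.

A hasty cryosection run could score glycans as absent when preparation had lost them or left them inaccessible. We will therefore fix nodules in 10% formalin for 24 hours and embed them in paraffin. Dewaxed, rehydrated sections will be steamed for 30 minutes in citraconic buffer near pH 3, then dried without a water exchange, preserving the acidity PNGase H+ needs. Because evidence is limited and results differ between laboratories, a pilot section must show xylosylated and core-fucosylated glycans before we interpret any absence as an effect of age.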